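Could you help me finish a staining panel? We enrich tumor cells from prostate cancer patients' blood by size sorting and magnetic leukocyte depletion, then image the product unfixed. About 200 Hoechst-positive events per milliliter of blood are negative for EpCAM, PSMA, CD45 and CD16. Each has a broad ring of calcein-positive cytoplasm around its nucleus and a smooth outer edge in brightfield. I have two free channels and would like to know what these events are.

Use the two channels for lineage antibodies. After this kind of enrichment, extra antibodies can disappoint because many unstained events may be bare nuclei, which have no cell surface to label. Your events all retain calcein in a visible cytoplasm, which requires an intact plasma membrane. They are whole cells, so ordinary immunophenotyping is appropriate.

1. Add glycophorin A and CD41, setting each threshold with a fluorescence-minus-one control.
2. Select the DNA-positive events that lack tumor and leukocyte markers.
3. Count those positive only for glycophorin A as erythroblasts.
4. Count those with continuous CD41 membrane staining, no glycophorin A and suitable morphology as megakaryocytes. Disregard isolated CD41 dots, which indicate attached platelets.
5. Report each class per milliliter of input blood and as a fraction of all DNA-positive, tumor-marker-negative events.

Run healthy donor blood the same way for reference. Leave any remaining cells unclassified, bearing in mind that some could be tumor cells expressing neither EpCAM nor PSMA.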